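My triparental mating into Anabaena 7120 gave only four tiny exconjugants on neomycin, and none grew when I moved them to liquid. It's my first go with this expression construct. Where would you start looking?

I'd first suspect that those four were background survivors or were moved too early, and then look at why transfer was poor. Tiny colonies often fail in liquid. Streak any remaining material on fresh BG-11 with neomycin at 25 µg/mL, wait for a healthy patch, and inoculate heavily into 2 to 5 mL with about half that concentration in dim light. PCR is only convincing once the donor E. coli is gone.

Repeat the mating with the empty vector alongside, plus a control without cargo, and work through these possibilities:

- If both plasmids give few colonies, check restriction protection first. The cargo needs methylation against AvaI, AvaII and AvaIII, usually from pRL623 in the same donor, with pRL443 supplying transfer functions. Use a host such as HB101, and confirm that the cargo has an oriT and an Anabaena replicon such as pDU1. An integrating vector normally gives far fewer colonies.
- If the strains are right, adjust the handling. Use young Anabaena, wash the E. coli gently to remove antibiotics, and mate on filters over BG-11 with 5% LB for about 24 hours in low light before selection. Plate several dilutions, keep nitrate in the medium, move filters to fresh selective plates every few days, and allow two to three weeks.
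- If the empty vector works and your construct fails, suspect toxic expression. Try the copper-responsive petE promoter with copper-free medium, or a theophylline riboswitch. A frameshifted insert will tell you whether the protein is responsible. Strong selection may worsen toxicity by favoring more copies of a replicating plasmid, so if confirmed exconjugants lyse in liquid, try twofold neomycin dilutions down to low single digits over several transfers, with plasmid-free cells to check that it still selects.
- If the control without cargo gives similar specks, you are seeing background. Use fresh neomycin plates and fewer cells, and raise the concentration toward 50 µg/mL if needed.

Before repeating, verify the cargo from the actual donor culture, since a troublesome insert can rearrange in E. coli. Briefly sonicating the Anabaena to short filaments and letting them recover also makes clean clones easier to isolate.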